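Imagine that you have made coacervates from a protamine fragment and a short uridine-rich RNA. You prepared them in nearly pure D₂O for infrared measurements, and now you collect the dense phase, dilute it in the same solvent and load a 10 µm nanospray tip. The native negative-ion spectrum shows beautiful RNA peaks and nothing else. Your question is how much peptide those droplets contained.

Most people would say that the peptide is scarce, or too positively charged to form anions, but that reading overlooks the solvent. Basic peptides can give strong negative ions from H₂O and vanish in D₂O, while RNA barely changes. Sodium adducts probably scatter the signal until it sinks into the noise, and desalting does not reliably prevent this.

Your most important move is to make the same sample in H₂O. Add versions at about 10, 25, 50 and 90% D₂O, holding concentration and tip size fixed. Record both polarities from each tip without retuning, and repeat. Divide each component's best signal-to-noise in H₂O by its value in D₂O. Suppression shows up as a far greater loss in negative mode, with growing adduct ladders spaced about 21/z to 22/z apart.

To win some signal back, use a 1 µm tip, ammonium acetate or in-source activation, remembering that activation can break complexes. Few analytes have been examined, so trust your own control. For the actual amount, use quantitative NMR, because even in H₂O the peptide can mask the RNA.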